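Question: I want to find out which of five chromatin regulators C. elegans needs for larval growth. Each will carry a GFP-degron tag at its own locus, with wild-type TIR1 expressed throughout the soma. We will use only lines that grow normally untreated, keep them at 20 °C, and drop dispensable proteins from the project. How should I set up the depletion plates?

Best answer: People usually worry that the tag will cripple the protein, but accepting only lines that grow normally takes care of that for this assay.

I would think harder about the fact that you will discard candidates when nothing happens. A blank result can belong to the particular treatment chosen, since agents with the same nominal action need not have the same biological effect. Watching a reporter respond doesn't establish that they do.

Your treatment is whichever auxin you choose, and your reporter is GFP. A necessary regulator could go dark, leave the worms growing, and be struck off your list.

IAA and K-NAA really can disagree on the same target, over the stage of arrest or over whether arrest occurs at all. The reason is unknown, neither is reliably stronger, and GFP loss won't tell you which to trust. Give every strain, including the TIR1-only parent, four separate conditions: 4 mM IAA, its ethanol control, 4 mM K-NAA and plain medium. With a 400 mM IAA stock, that control is 1% ethanol.

Score at least 100 synchronized animals per condition daily through day four, and inspect adult gonads. Check GFP in several tissues after at least two hours. Drop a candidate only when it is depleted and the worms develop normally on both auxins.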